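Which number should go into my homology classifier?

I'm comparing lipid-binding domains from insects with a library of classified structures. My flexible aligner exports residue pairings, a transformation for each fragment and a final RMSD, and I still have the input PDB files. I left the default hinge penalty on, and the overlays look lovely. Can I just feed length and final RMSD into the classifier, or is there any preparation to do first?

Best answer: Recompute RMSD with a single rigid fit of your input PDB coordinates, using the exported pairings and ignoring the fragment transformations. Include every paired Cα and switch off any automatic pruning. Give the classifier that value alongside length.

Lovely overlays come cheaply when pieces can move independently. Nonhomologs have similar little fragments too, so hinging shrinks their RMSD and blurs your classes, default penalty or not. One fit exposes fragments sitting in the wrong places. I can't say how much you'll gain, so compare decoy rejection at equal sensitivity on held-out superfamilies.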